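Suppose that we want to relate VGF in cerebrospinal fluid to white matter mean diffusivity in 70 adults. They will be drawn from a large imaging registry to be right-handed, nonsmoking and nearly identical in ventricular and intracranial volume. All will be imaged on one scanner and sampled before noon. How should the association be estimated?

Scanner differences, the usual concern, cannot arise with a single machine. The design does resemble those in which a second trait leaks into a measurement and creates a false contrast. Mice with spinal compression, for instance, can walk worse despite better motor capacity, probably because they are in more pain.

With fluid proteins and diffusivity, the suspect trait is ventricle size. Larger ventricles may dilute the protein and contaminate white matter voxels, producing a negative slope. But this requires some participants to have larger ventricles than others, and recruitment has removed that variation.

The ordinary analysis is therefore appropriate. Average diffusivity within the chosen tracts, regress it on VGF with age and sex, and report each coefficient with its confidence interval, correcting for the number of tracts. No ventricular term is needed.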